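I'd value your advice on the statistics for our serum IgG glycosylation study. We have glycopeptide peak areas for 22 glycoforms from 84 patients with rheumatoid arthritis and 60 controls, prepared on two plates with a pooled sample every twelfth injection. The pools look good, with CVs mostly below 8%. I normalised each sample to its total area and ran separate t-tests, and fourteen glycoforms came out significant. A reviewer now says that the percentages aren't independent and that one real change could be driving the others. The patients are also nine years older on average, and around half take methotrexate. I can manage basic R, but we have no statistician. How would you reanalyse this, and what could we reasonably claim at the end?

The reviewer is right, but log-ratios address this using your existing data.

Replace occasional nondetects with a small value, such as half the detection limit, then take each sample's log areas and subtract their mean. This is the centred log-ratio. If you measured several IgG subclasses, do it within each. For every glycoform, fit lm(clr ~ group + age + sex + plate), correct with p.adjust(p, "BH"), and report effects with confidence intervals. Check that both plates contain patients and controls, since adjustment cannot rescue complete confounding.

Centred values still share a denominator, so make your main analysis a few interpretable log-ratios, such as G0F to G2F, sialylated to matching unsialylated forms, and bisected to unbisected. Each is unaffected by changes in glycoforms outside that ratio. Your fourteen hits may well reduce largely to lower galactosylation, which is well established in rheumatoid arthritis.

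Age also lowers galactosylation, so repeat the analysis within the overlapping age range. For methotrexate, fit three groups: controls, treated patients and untreated patients. A difference persisting in untreated patients argues against the drug explaining it, although treatment comparisons also reflect disease severity.

You could then claim that particular glycan ratios are associated with rheumatoid arthritis after adjustment. You could not claim fourteen independent changes, altered absolute concentrations or causation.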